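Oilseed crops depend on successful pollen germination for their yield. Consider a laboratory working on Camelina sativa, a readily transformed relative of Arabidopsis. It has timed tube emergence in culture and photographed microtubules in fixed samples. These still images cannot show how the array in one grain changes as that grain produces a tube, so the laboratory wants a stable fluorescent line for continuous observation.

The first candidate should be LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain. In Arabidopsis it labels grains and tubes, whereas EB1 fusions fail and tagged tubulins remain largely diffuse in grains, even under native promoters in matching mutants. Select moderately fluorescent plants showing filaments at both stages, breed them to homozygosity, and verify normal germination, tube growth and fertility. The evidence is limited, laboratories report mixed outcomes, and Camelina may behave differently. Therefore, compare each stage with anti-β-tubulin staining of wild-type Camelina pollen, rejecting any line with excessive bundles.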